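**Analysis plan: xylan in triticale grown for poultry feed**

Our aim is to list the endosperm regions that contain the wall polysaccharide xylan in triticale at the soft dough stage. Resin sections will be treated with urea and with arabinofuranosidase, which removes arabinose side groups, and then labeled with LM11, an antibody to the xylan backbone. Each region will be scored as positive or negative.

Negative scores will require a pretreatment comparison. In oat about 26 days after panicle emergence, the enzyme leaves three to four cell layers under the aleurone, the outermost endosperm layer, almost unlabeled, although LM11 binds them strongly after NaOH. This is not established for triticale, but the same behavior would give us false negatives.

Four adjacent sections will receive 2 M urea for 30 minutes and a thorough wash in phosphate-buffered saline (PBS). At room temperature, one will then receive PBS, one arabinofuranosidase (1 mg/mL, one hour), and two 0.05 M NaOH (90 minutes). After washing to neutrality, one NaOH section will be digested with xylanase (1 mg/mL, one hour). All will be blocked, labeled and imaged identically.

Regions that label only after NaOH and lose that label with xylanase will be scored as masked xylan. Signal surviving xylanase will remain unscored until its specificity is resolved. Regions blank throughout will be scored as not detected.

We will adopt NaOH if it uncovers xylan and retain the enzyme protocol if the two maps agree.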